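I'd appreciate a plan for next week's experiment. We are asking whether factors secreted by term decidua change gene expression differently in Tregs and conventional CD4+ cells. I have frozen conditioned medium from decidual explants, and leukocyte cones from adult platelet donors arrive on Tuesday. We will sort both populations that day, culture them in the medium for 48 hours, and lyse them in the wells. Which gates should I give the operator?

Ask for the standard gates, with Tregs as CD25-high CD127-low and conventional cells as CD25-low CD127-positive.

I would change these for T cells extracted from decidua itself, which contains CD127-positive Tregs and PD-1-high cells that are probably conventional effectors. That calls for CD25-high CD26-low Tregs and a broad CD25-low/intermediate comparator, although findings differ between groups and you would need to verify both by FOXP3 and Helios staining.

Cones supply blood cells, and yours meet the decidual medium only after sorting. It cannot affect your gates, so proceed on Tuesday.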